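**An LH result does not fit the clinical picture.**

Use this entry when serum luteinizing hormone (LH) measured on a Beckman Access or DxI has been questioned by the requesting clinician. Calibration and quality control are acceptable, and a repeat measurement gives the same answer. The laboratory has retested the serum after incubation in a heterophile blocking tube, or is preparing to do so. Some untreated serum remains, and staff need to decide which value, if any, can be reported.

**Do not assume that the treated value is the true one.** Blocking is meant to remove false signal, but with this assay it can add some. Expect little movement in most specimens and unpredictable increases of about 2 to 40 times in a considerable minority. The same treated specimens generally hold steady on Roche Cobas. Mouse antibodies from the tube may be interacting with the goat anti-mouse complexes on the reagent particles.

**Work through these checks.**

1. Look for anti-mouse reagents in the package insert. Where they are listed, begin by referring untreated serum to a different platform.
2. To evaluate the tubes, run both treated and untreated serum on each platform. Process several interference-free controls too, because an intermittent fault can spare any one of them.
3. Divide each treated result by its untreated partner and chart the ratios on a logarithmic axis. Record the median, the extremes, and the percentages doubled and halved. Perform a Wilcoxon signed-rank test, but inspect individual points even when it is nonsignificant.
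4. Obtain the coefficient of variation (CV) by replicate testing. Flag any percentage change greater than about 2.8 × CV.
5. Establish the routine platform difference using untreated pairs. Beckman may run around 20% under Roche, but use your local figure.
6. Review each flagged specimen on both platforms. **If it rises only on Beckman, suspect the tube and never report that value as corrected LH.** If it falls to match the other platform, suspect real interference in the original result.
7. Follow up all unexplained differences between untreated results. Interference remains possible after an increase or no change. Contact the manufacturer about agents that block reactivity to goat antibodies or the alkaline phosphatase label.

**Know the limits.** The mechanism is unproven, and the evidence is narrow and lacks a reference method. Rates may differ in routine sera. Repeat the paired check before extending this advice to another blocker or assay.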